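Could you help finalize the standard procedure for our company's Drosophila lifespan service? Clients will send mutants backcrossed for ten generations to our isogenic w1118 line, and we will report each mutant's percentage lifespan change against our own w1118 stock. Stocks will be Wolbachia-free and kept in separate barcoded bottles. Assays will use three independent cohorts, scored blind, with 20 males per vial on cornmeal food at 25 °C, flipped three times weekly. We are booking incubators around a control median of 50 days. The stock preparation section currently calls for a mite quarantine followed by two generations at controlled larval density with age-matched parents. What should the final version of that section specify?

The service will record a survival difference between two separately maintained stocks, while clients will read it as the effect of a mutation. Anything else that travels with a stock ends up in that percentage.

Genetic background is reasonably covered. Ten backcrosses leave some linked donor sequence but remove nearly all of the rest. Two generations at controlled density with age-matched parents deal with crowding and parental age, and Wolbachia is already excluded. Blind scoring and three cohorts address observer bias and batch variation, although all three cohorts will inherit whatever persists in their source bottles.

That leaves a real gap, because mite quarantine does nothing about gut bacteria or enteric viruses. Nora virus, Drosophila A virus and Drosophila C virus can persist in healthy-looking cultures, passing through contaminated food and eggshells, and can shorten life. Each mutant arrives with its client's microbes, whereas the control carries yours. Backcrossing does not remove them, antibiotics against Wolbachia do not clear viruses, and separate bottles preserve the difference. An infected mutant could look reproducibly short-lived, while an infected control could make many mutants look long-lived. A 50-day median is plausible for these males but does not establish that they are clean.

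Bleaching embryos interrupts this transmission, provided the control is treated too. It also strips gut bacteria, which themselves affect lifespan, so these must be restored uniformly before the standardizing generations.

Specify mite quarantine, then bleach dechorionation of embryos from every stock, including your w1118, onto sterile food with one defined bacterial inoculum. Follow with the two controlled-density generations using age-matched parents. Require negative RT-qPCR for Nora, A and C viruses before releasing stocks for assay. Infection in these stocks is a risk rather than a finding, but I am confident it warrants this step.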